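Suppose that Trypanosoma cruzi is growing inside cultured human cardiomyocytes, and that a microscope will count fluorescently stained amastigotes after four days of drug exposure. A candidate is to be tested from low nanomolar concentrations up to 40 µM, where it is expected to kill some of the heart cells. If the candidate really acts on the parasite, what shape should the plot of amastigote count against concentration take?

Start from what the software records:

Count = live parasites detected + dead parasites still recognised + other objects mistaken for parasites.

A steadily falling sigmoid is expected if the drug reduces the first term while the others stay small. Once host cells are harmed, any term could change. Losing infected cells could lower the count, while weaker drug action, uncleared parasites or stained debris could raise it. The total alone cannot separate these possibilities.

Counts do often rebound at host-toxic doses in day-8 imaging of P. vivax hypnozoites in human hepatocytes, though the cause is unsettled. Whether your T. cruzi assay does the same needs checking. Expect a decline while the cardiomyocytes are healthy, and assume no particular shape beyond that.

It follows that host nuclei must be counted at every dose, with about 20% loss as a provisional boundary. Titrate a known active past that boundary, including uninfected wells to reveal false objects. For your candidate, display all points, omit from the fit those showing both toxicity and rebound, and judge activity by reproducible inhibition where nuclei are preserved.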